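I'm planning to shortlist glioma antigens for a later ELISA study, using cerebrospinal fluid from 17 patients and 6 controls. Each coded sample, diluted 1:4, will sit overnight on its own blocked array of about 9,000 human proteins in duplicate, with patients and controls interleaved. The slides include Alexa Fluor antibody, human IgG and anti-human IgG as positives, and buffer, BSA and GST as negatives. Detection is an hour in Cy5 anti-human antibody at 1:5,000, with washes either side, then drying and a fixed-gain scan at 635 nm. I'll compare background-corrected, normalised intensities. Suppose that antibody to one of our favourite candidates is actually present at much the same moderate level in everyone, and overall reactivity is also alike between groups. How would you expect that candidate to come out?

I start with what the candidate's spots will see. If every sample carries a similar, moderate amount of the antibody, then the same dilution and incubation should leave similar amounts bound, giving a Cy5 signal above the buffer, BSA and GST spots and probably well short of saturation.

Could uneven staining or scanning create a difference? A slide with dim positive controls might be dim throughout, and with only six control subjects, a couple of poor slides could pull that group's mean down. But two control slides at half brightness would produce only about a 1.2-fold apparent excess in patients, even before normalisation, which removes most of that kind of slide-wide scaling. A convincing false hit would need severe failures concentrated in one group, and interleaving makes that unlikely. I would also see such failures, since the Alexa Fluor spots report on scanning and the human IgG spots on the detection antibody.

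I also wonder about a leaky blood-brain barrier raising IgG in the patients' fluid. If their arrays were broadly brighter, normalisation could push an unchanged candidate artificially downward. Here, though, overall reactivity is alike, so both groups should be scaled similarly.

I therefore expect the candidate to show moderate signal in both patients and controls, with overlapping normalised intensities and a ratio near one. It would be a recognised antigen with no glioma association, and it should not make the ELISA shortlist on this comparison.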